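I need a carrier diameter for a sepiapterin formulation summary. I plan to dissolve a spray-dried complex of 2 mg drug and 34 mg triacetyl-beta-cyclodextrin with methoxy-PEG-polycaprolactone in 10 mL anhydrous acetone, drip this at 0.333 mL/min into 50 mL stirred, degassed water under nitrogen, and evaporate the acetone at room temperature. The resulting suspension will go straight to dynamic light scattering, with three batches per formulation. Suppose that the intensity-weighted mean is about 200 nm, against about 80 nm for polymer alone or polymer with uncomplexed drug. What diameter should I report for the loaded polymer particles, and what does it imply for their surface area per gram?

The first quantity to follow is the cyclodextrin, which outweighs the drug seventeenfold. Unlike the familiar water-soluble cyclodextrins, the triacetyl derivative dissolves in acetone but is practically insoluble in water. Its final concentration of about 0.7 mg/mL should be well above saturation. Although addition takes 30 minutes, each drop loses its acetone within roughly a second, so cyclodextrin and polymer precipitate in competition. Some cyclodextrin may enter the polycaprolactone cores, but some is likely to form separate particles, perhaps coated with polymer. Neither comparison sample contains it, and nothing removes such particles before measurement.

Simple filling is a poor explanation for the increase. Going from 80 to 200 nm multiplies volume about sixteenfold. The polymer mass is unstated, but even an equal mass of cargo would only take the same number of particles to roughly 100 nm. Reaching 200 nm requires far fewer particles, each containing much more polymer, which is possible but not demonstrated.

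A second population explains it easily. Scattering per particle rises roughly as the sixth power of diameter for small particles, so a 200 nm particle scatters up to about 240 times as much as an 80 nm one, or sixteen times as much per unit mass, though less at backscatter angles. A minority of the solids in particles of a few hundred nanometres could thus dominate the mean without giving a resolved second peak.

No diameter for the loaded polymer particles can yet be reported. The 200 nm value should be described as the intensity-weighted mean of the unpurified suspension, which probably includes cyclodextrin-rich particles, while the carriers may remain near 80 to 100 nm. The apparent 2.5-fold fall in surface area, from roughly 68 to 27 m²/g at a density of 1.1 g/mL, is therefore unsupported. The next steps are to precipitate the complex without polymer, then fractionate the full formulation and measure size, polymer, cyclodextrin and drug in each fraction.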